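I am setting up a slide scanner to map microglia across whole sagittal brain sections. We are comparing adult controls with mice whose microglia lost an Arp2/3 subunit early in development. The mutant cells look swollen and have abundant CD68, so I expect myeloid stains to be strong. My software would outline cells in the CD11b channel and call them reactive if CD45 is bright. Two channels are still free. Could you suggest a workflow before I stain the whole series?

Use the free channels for IBA1 and nuclear PU.1, and detect cells independently of CD11b. In this kind of mutant, CD11b can become undetectable in most microglia in a section, even while others retain it. Your software could therefore report empty territory where cells are present. They can also remain CD45-low, so the brightness rule could label reactive cells as normal.

First, stain a few mutant and control sections together, including Cre-only tissue if the deletion uses Cre. Check that IBA1 labels the parenchymal PU.1-positive cells in both groups. If it does, segment on IBA1. Otherwise, detect PU.1-positive nuclei within the parenchyma.

Next, measure CD11b and CD45 as properties of the detected cells. For each animal, divide CD11b-positive reference cells by all reference cells, and inspect the intensity distribution for separate bright and dim groups. Assess reactivity from shape and CD68.

Only limited evidence describes this phenotype, so review the pilot overlays by eye before scanning everything. If you later run flow cytometry, its different sensitivity may give a different CD11b-low share.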